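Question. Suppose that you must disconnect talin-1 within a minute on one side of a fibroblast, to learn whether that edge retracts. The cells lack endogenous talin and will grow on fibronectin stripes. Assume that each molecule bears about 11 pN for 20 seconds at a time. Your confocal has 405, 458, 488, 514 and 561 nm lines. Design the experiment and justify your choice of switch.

Model answer. Masking by unmodified talin is not an issue, as the cells make none. The difficulty is that one joint must both carry force and give way on demand. Selecting it for strength alone leaves the second requirement untested, and a joint that stays shut makes an essential connection look unnecessary. Here the edge would remain spread, and talin's contribution would be missed.

A covalent insert such as PhoCl or PhoCl2c is tempting, but one cannot assume that pulling will hasten its release. For reasons not yet known, neither produces collapse in talin under prolonged 405 nm light at around 1,000 mW/cm².

The noncovalent AsLOV2-Zdk2 pair meets both requirements. The wild type's mean dark lifetime at 11 pN is about 170 seconds, so the fraction surviving a loading episode is exp(−20/170), or nearly 90%; the V416L variant is shorter-lived under force but still supports spreading.

Split talin after residue 447 and coexpress head–mCherry–AsLOV2 with Zdk2–YPet–rod. Use V416L, which rebinds about three times more slowly than wild type and disrupts more reliably. Confirm that the chains restore spreading together in the dark, but not singly. Image at 514 and 561 nm, avoiding 488 nm. Pulse the chosen side repeatedly at 458 nm, starting near 3 mW/cm² with four scan iterations, and treat a light-insensitive control identically. In the switchable cells, expect the rod to slide inward and the lit edge to retract within tens of seconds, while unlit adhesions persist.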